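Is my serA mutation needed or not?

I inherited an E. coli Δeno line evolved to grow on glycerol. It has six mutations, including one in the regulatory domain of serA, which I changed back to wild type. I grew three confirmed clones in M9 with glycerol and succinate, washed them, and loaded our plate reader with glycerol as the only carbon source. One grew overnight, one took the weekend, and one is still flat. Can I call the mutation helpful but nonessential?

Not yet. Repeat the assay with xylose replacing glycerol in the preculture.

Succinate rescues growth, but glycerol plus succinate can still be selective. Your revertant keeps five other mutations, and many different serA changes can remove feedback inhibition. A cell that acquires one can use the glycerol better, multiply in your starter tube, and pass through every wash. Its descendants then make a necessary allele look optional.

1. Preculture in M9 with xylose and 40 mM succinate. Xylose feeds the same side of the enolase block by another route. Try 5 to 10 mM, which is a starting guess.
2. Leave glycerol out of recovery plates and stock cultures, and check your maintenance medium for it. Streak glycerol freezer stocks to single colonies and passage as little as possible.
3. Start about eight precultures, each from its own verified colony, since wells from one tube share its suppressors. Grow the evolved parent in the same medium.
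4. Wash three times in carbon-free M9, spinning at 6,000 × g for three minutes. Inoculate M9 containing 20 mM glycerol at OD600 0.01, and include wells with succinate to confirm viability.
5. Read for five days or longer and plot every culture separately, because a mean hides escape.
6. Sequence all of serA from any revertant that grows, including your current two. A suppressor need not be at the original codon. If the gene is unchanged, retest isolates and sequence their genomes.

If the parent grows reliably and viable revertants stay flat, that supports necessity. Irregular lags and rates point to suppressors, while uniform growth without new mutations suggests the allele is dispensable.

Expect the swap to hold off escape for the several days you need, but check it by running both preculture media side by side. Support comes from a single evolved background, enrichment during preculture is inferred, and why xylose helps is unsettled.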